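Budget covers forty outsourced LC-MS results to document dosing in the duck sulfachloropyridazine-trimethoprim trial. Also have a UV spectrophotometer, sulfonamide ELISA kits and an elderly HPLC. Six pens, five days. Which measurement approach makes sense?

I'd use the HPLC for both drugs in the medicated water and spend most of the LC-MS results on plasma. Assuming you are dosing through the drinkers, that documents both what was offered and what the ducks absorbed.

1. Prove the HPLC first. Start with a C18 column, about 20% acetonitrile in phosphate buffer at pH 3, and 1 mL/min. Detect at about 270 nm for sulfachloropyridazine and 230 nm for trimethoprim, or use 230 nm for both. Run five standards and spiked farm water, looking for clean separation, 90 to 110% recovery and repeat injections within about 2%.

2. Sample a drinker in every pen daily, giving 30 samples. Add each fresh batch and a few samples just before replacement to catch settling or degradation. Don't infer trimethoprim from the labelled ratio. When pumped from concentrated stock, even one that looks uniform, it can arrive far below target while the sulfonamide is fine, probably because it precipitates. Your product may behave better, so check before the trial, and try a weaker stock at a higher pump setting if it falls short.

3. Record water use and bird weights by pen to calculate mg/kg/day for each drug. Ducks spill a great deal, so use catch trays and subtract the waste, which could otherwise be your largest error.

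4. Send 36 plasma samples for LC-MS, from two birds per pen on days one, three and five. Bleed at a fixed time, a few hours after lights on, because trimethoprim clears quickly and may be undetectable after the night. If some pens are controls, take just a couple of samples there and move the rest to treated pens.

5. Use the last four results on split water samples to confirm the HPLC.

Before committing, check that one result covers both drugs. If they are charged separately, take one bird per pen on each of the three days, plus two water splits.

If the HPLC proves unreliable for either drug, shift to about 16 water and 24 plasma results. The spectrophotometer can then provide a rough daily mixing check on clean solutions, although the sulfonamide dominates the reading, so it cannot confirm trimethoprim delivery. The ELISA misses trimethoprim and varies in cross-reactivity, so keep it for screening controls.

Freeze duplicate aliquots of everything, protected from light, so that an odd result or a breakdown doesn't cost you the trial.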